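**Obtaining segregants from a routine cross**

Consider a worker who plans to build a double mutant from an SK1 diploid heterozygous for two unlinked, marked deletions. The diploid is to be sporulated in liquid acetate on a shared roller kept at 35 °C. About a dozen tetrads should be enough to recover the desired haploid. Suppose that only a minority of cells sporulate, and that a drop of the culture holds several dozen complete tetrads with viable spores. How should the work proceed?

Near a strain's upper temperature limit, liquid acetate can give very few asci where ten days on acetate plates, after YPD pregrowth, would give many. This matters when efficiency is being measured or when tetrads are too scarce for the job. Here the job takes a dozen, and one drop already supplies more. About a quarter of the spores should carry both deletions, and a higher sporulation rate would deliver the same strain. The worker should dissect tetrads from the liquid culture and identify the double mutant by its markers.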